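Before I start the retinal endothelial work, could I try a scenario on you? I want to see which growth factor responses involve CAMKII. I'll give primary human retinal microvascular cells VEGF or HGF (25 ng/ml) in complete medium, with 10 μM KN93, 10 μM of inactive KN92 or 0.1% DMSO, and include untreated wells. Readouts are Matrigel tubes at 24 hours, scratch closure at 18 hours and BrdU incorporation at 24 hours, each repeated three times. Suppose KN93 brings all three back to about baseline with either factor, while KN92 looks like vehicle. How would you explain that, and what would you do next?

Let's start with what these assays rely on, which is living, attached cells. Primary endothelium can be less tolerant than established lines, so could 10 μM KN93 simply be killing it? We would need substantial damage to erase all three responses, and that would usually push us below baseline, with detached cells and broken networks. Landing near baseline three times, with KN92 harmless, makes this unlikely.

We also rely on KN93 being selective. KN92 covers several shared off-target effects, but KN93 interferes with calmodulin-dependent activation, and endothelial cells have other calmodulin-dependent enzymes. That limits how firmly we can name the target, though CaMKII remains the leading candidate.

So our likeliest explanation is that VEGF and HGF, through separate receptors, both need CaMKII for the extra migration, proliferation and tube formation they induce. Next we'd check that each factor raises CaMKII Thr286/287 phosphorylation and that KN93 prevents it. Then we'd knock down the delta and gamma isoforms separately and repeat the assays, ideally with an siRNA-resistant rescue. We can add KN93-only wells and a viability stain to that run to confirm that basal behaviour is spared.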